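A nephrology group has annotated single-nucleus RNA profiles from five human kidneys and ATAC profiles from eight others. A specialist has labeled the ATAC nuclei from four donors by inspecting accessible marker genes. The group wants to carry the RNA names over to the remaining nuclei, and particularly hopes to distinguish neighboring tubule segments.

RNA and ATAC measure different things, so a boundary that is sharp in expression may be faint in accessibility. Transfer depends on ATAC nuclei landing beside the right RNA nuclei.

**1. Will training the joint embedding to classify RNA tubule segments help?**

It probably will not. The added loss rewards RNA separation alone, and may disturb alignment, though this mechanism is unproven. GLUE tends to lose accuracy even on shared types. Some methods, notably scDML, do benefit.

**2. What should the group run first?**

They should integrate the counts without labels, using GLUE or bindSC with peak–gene links. Each ATAC nucleus then takes the commonest label among its 30 closest RNA nuclei.

**3. What would justify adding supervision?**

Only better ATAC predictions would. Train with original loss + λ × RNA cross-entropy, including λ = 0, and keep the seeds and neighbor classifier fixed. Select λ on two annotated donors, then measure mean per-type recall for shared types on the other two. The gain must exceed the variation between runs.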